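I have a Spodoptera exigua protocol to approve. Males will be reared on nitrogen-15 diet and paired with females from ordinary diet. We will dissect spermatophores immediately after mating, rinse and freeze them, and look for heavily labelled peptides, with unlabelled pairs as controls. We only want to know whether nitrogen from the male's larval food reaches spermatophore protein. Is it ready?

This looks like the awkward case of crediting one partner with material recovered from the other. Recipient secretions can cling to a sample and be mistaken for the donor's. For an unlabelled inventory, I would separate the moths at five minutes and let the male complete his spermatophore externally, remembering that his own proteases apparently still cleave protein there.

For that confusion to matter, though, her material must be able to produce our signal. She may well add proteins, but only he ate the label, so heavy nitrogen traces back to his food. Cleavage cannot create that enrichment either, and we are not estimating his share of the total. I will approve full matings and immediate dissection, scoring labelled peptides against the controls as written.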